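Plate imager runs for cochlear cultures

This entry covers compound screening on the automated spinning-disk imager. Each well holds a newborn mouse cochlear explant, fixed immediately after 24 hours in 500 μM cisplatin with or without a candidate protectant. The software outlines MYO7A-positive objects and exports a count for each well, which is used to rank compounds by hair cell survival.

This exposure can push intact hair cells below the software's MYO7A threshold, probably by suppressing translation.

1. Acquire phalloidin and nuclear stacks, because these structures remain visible when MYO7A fades.
2. Count each bundle or cuticular plate overlying an intact nucleus. Disable any MYO7A requirement, which would discard surviving cells.
3. Check cisplatin-only wells for structural loss before ranking compounds, since there may be little death to prevent.
4. Fix duplicate wells after 24 hours without drug. Nearly restored staining with unchanged structural counts confirms that the marker had faded.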